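An antibody modeller would naturally assume that averaging a binding score over many structural models gives a fair test of that score. Yet the same score can predict affinity poorly with one model-building program and much better with another. Possibly one builder explores too few shapes, leaving an error common to all its models.

What I take from this reading is that a well-settled average can still depend heavily on whatever generated the samples.

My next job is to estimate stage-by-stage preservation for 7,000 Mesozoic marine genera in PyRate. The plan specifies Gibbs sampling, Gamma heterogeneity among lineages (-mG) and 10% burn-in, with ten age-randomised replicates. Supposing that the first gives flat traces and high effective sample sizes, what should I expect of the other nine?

Those diagnostics would come from a single source of samples, and can't describe regions that it never reaches. My chain corresponds to the builder, and its draws to the structures. I can't count on the other nine landing within its intervals, or say on which side they might fall. A seemingly well-preserved stage could be an accident of that run.

The known PyRate problem is that Gibbs sampling with -mG can converge falsely on large datasets, probably through poor mixing. Each replicate looks stable while their preservation rates differ greatly. The modeller can choose a builder against measured affinities, but I have no true rates for choosing a chain. I'll therefore drop -mG, which makes Gibbs and Metropolis-Hastings estimates nearly identical, and report that lineage differences are ignored. I'll start at 10 million iterations, extend until all effective sample sizes pass 200, and compare replicates bin by bin before pooling.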